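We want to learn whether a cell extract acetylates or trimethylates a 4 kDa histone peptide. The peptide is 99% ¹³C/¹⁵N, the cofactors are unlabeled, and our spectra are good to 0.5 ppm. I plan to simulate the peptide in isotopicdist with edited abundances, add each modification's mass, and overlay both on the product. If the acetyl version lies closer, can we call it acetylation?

You are deciding between close alternatives using predictions from a tool taken beyond its design conditions. Assumptions left over from its normal use can shift both predictions together, so that the wrong one lands nearer the truth.

Your candidates differ by 0.036 Da, about 9 ppm. If the simulated peptide comes out heavy by more than half of that, a trimethylated product will look acetylated. An error the other way could disguise acetylation.

So that overlay wouldn't establish it. At nearly complete labeling, isotopicdist with nothing else adjusted can be over 5 ppm out for peptides, ten times your instrument's error. It probably reflects numerical defaults meant for natural abundance, though evidence is scant and the direction unknown.

Use emass to calculate the centroids directly. Check that its 100% mass exceeds the unlabeled monoisotopic mass by 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, well within 1 ppm. Then simulate at 99%, add each unlabeled modification, and accept an assignment only if it matches within 1 ppm.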